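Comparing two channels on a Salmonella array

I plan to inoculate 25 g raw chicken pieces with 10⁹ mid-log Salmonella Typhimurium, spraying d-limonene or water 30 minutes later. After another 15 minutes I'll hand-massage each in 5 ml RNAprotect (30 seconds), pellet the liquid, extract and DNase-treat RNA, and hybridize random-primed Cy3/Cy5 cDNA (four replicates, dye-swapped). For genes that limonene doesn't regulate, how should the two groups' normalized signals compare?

Genes that limonene doesn't regulate should give about equal normalized signals in the two groups, with log₂ ratios scattered around zero.

The thing that could undo this is chicken RNA, since random primers will label it along with the bacterial RNA. To distort the ratios, it would have to be abundant, bind Salmonella probes appreciably, and differ between treatments.

Consider the amounts first. As a rough estimate, 10⁹ mid-log cells contain a few tens of micrograms of RNA, so even partial recovery gives several micrograms or more. Muscle yields at most around a microgram per milligram when deliberately homogenized, and you are only massaging an intact piece for 30 seconds. Nearly all the chicken RNA stays in the meat, and a few milligrams of pelleted debris would probably contribute a minority of the total. Whatever does get labelled is poorly matched to Salmonella probes and should mostly come off in stringent washes. Both groups also receive the same meat and handling, so residual binding would add similar background to each channel. That might slightly compress real changes at faint spots, but it would leave an unchanged gene's ratio near one. Your dye swaps take care of labelling bias.

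The straightforward expectation therefore holds. Unregulated genes should show a limonene-to-water ratio of about 1:1, with ordinary scatter among the four replicates.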